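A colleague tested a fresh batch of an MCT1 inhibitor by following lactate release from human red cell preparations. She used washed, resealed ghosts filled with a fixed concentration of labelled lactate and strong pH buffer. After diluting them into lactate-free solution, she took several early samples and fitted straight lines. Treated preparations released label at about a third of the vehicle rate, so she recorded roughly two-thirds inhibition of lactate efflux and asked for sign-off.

Her conclusion stands. The question for a reviewer is whether the drug could have changed the force driving lactate out, as well as the membrane's permeability.

In metabolising cells it can. Continued glycolysis raises internal lactate behind a partial block, which may bring efflux back towards normal. A slight internal acidification can also depress production and pass for restricted export. Release rates from such cells cannot be converted directly into transport inhibition.

Washed ghosts, though, have lost their working glycolytic system. Hers began with identical lactate loads and buffered interiors, and she sampled before the gradient ran down. Nothing could generate extra lactate, and there was no production for acid to suppress. The ratio of the slopes is therefore the ratio of the permeabilities.

She should report one minus that ratio, with replicate variation, temperature, pH and the lactate and drug concentrations. The batch can be signed off. Anyone taking it into cultures should verify its effect on output there, since some lines compensate well and others remain suppressed.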